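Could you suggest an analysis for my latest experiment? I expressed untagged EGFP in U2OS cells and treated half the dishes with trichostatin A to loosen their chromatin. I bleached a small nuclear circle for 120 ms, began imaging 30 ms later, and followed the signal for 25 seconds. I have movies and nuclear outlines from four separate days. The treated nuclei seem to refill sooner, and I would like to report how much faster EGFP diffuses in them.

A quick fit could report faster diffusion when only a small slow pool has shrunk. Slow molecules linger in the beam, so a few percent distort recovery disproportionately. Labs disagree about whether free EGFP has this pool, so test your cells.

Simulate diffusion within each outline, including your 120 ms bleach and 30 ms delay. Fit one component per condition, then average residuals across nuclei. Add a slow pool only if it removes a reproducible mismatch, watching the earliest frames. Then compare the fast coefficient and slow fraction separately, resampling days for confidence intervals.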